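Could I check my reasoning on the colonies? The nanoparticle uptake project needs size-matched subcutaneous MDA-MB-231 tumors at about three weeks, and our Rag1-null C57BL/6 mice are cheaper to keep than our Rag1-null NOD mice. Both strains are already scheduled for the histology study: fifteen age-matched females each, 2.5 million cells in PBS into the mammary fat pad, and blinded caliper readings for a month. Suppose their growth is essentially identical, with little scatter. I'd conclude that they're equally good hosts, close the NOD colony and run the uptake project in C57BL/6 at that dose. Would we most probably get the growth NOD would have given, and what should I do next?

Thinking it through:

The comparison is in the mammary fat pad, but the uptake project is subcutaneous, so I need to know whether a tie at one site carries over to the other. With fifteen mice per strain, blinded readings and little scatter, I doubt noise would conceal a large difference. Inflammation could pass for a small tumor under calipers, but hardly for a month of progressive growth, and histology will settle that. I would believe the tie.

Would unequal hosts also tie, though? Both strains lack mature T and B cells, but their innate defenses differ. NOD SIRPα binds human CD47 strongly, restraining macrophages from eating human cells, whereas the C57BL/6 version binds it poorly. NOD mice also have weaker NK activity and lack complement C5. The fat pad is a supportive, well vascularized site for MDA-MB-231, and 2.5 million cells may establish there comfortably enough that these differences barely affect size.

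Under the flank skin, in PBS without matrix, the same cells have less support. Fewer are likely to survive, so extra killing by macrophages and NK cells could now mean delayed or failed takes. Three weeks is early enough for that lag to matter, and uneven takes would spoil size matching. Equal fat pad growth argues against outright rejection in C57BL/6, but leaves this possibility open.

So I wouldn't count on getting the NOD growth. My expectation, held with moderate confidence, is smaller or more variable subcutaneous tumors in C57BL/6 at that dose. I would keep the NOD colony breeding through one pilot of about eight to ten females per strain, injected subcutaneously with the same cell preparation at the intended dose in PBS. I would close it only if a comparable fraction of C57BL/6 mice reach the required size window at three weeks.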